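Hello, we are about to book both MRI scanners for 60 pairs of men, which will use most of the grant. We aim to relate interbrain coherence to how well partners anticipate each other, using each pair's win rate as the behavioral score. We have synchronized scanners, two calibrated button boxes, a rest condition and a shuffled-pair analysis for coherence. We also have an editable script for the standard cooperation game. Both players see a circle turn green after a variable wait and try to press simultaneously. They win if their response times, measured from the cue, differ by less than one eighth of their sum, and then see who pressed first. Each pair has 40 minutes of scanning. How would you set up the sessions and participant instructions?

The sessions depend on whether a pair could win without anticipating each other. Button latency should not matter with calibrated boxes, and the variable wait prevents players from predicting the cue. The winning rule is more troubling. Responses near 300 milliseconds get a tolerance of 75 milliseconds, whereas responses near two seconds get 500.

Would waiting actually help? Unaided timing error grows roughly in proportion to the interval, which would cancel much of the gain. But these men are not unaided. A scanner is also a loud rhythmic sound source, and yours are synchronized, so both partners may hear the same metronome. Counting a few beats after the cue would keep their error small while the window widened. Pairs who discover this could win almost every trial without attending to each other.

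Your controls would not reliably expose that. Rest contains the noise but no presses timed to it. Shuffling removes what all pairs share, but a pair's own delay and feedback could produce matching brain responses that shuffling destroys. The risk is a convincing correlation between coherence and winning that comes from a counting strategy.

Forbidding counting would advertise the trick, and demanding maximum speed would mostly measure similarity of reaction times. But would pairs race without being asked? Two independent men averaging 300 milliseconds, with standard deviations of 40, meet the 75 millisecond margin about 80% of the time. That shortcut needs no discovery, whereas counting at least requires converging on a shared delay. Racing is therefore the first thing to discourage.

I would narrow the fast margins smoothly. One convenient choice replaces each response time below 1.6 seconds with (exp(RT) − 1)/2.5, in seconds, when calculating the margin only. Those racers then get 35 milliseconds and win just under half their trials.

Use five minutes of rest and four eight-minute runs, with five seconds of planning per trial and a six-second timeout. Withhold the formula and say: "Press at the same moment as your partner. Before each round, consider how quickly you will respond. The task is harder if you respond fast."

Results with this game are mixed between labs, so pilot it before booking, with scanner noise playing and some pairs racing while others coordinate. Tighten the fast margins if racing wins as often. Also rescore responses from men who never played together, whom real partners should beat unless a common reflex or count explains the wins. Book once coordination comes out ahead.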